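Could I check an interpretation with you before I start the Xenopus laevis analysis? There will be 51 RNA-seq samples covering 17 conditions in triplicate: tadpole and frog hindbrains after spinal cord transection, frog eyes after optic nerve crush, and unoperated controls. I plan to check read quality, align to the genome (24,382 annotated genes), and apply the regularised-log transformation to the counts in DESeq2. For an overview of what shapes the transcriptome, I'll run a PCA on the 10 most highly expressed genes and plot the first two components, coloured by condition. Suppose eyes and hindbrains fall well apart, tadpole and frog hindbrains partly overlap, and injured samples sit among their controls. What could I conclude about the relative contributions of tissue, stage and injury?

The reading depends on what those ten genes represent. PCA works as a transcriptome overview when its input samples many biological programmes, which is why DESeq2's plot defaults to the 500 most variable genes. You would be using about 0.04% of the annotation, chosen for abundance, and assuming that abundant transcripts behave like the rest.

These tissues are unlikely to meet that assumption. The top of the list will probably hold translation factors, actin or tubulin, mitochondrial transcripts if annotated, and perhaps globins, rhodopsin or crystallins, depending on how you rank them. In allotetraploid X. laevis, L and S homeologues may also take two places for much the same signal. The regularised log stabilises variance, but it cannot restore information from excluded genes.

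Gene choice often makes little difference between 500 and 5,000 genes, but at ten it could produce your whole pattern. One or two eye-specific transcripts could set the first component. Housekeeping genes could make tadpole and frog hindbrains overlap despite extensive metamorphic change. Most injury genes are moderately expressed and induced in a minority of cells, so injured samples would probably sit among controls even with thousands of genes responding.

The design also limits any ranking. Stage varies only within hindbrain, and injury type is tied to tissue. Even in a broad PCA, the large eye–hindbrain difference could push a real injury effect beyond the second component.

You could conclude only that these ten abundant transcripts distinguish eye from hindbrain. Tissue will probably dominate the wider transcriptome too, but this plot would not establish that, or show that stage and injury contribute little. Rerun it on the 500 to 2,000 most variable genes, check it against all adequately expressed genes, and inspect the loadings and later components. Then analyse eyes and hindbrains separately, using variance partitioning and DESeq2 contrasts against matched controls to size the stage and injury effects.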